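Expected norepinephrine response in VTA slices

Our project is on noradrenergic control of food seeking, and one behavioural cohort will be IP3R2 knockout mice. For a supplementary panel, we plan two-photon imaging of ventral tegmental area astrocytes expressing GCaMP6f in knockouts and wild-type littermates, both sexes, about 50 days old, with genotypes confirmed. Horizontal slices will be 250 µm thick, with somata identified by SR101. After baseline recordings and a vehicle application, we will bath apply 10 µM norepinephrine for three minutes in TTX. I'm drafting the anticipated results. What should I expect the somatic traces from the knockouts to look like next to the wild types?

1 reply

The comparison depends on how much of the pathway the knockout removes. Norepinephrine acts on astrocytic α1 receptors to generate IP3, and IP3R2 is the main channel through which that releases stored calcium. Labs disagree on whether wild-type VTA somata respond at all, but on this reasoning yours should give a large, fairly synchronous somatic rise that declines during or after application. It is tempting to draw a flat line beside it.

Consider first what else could put a signal in the knockouts. SR101 can increase neuronal excitability, but TTX blocks the resulting spikes, and both genotypes receive the dye. Norepinephrine can constrict vessels and shift the tissue, but movement would also appear in the SR101 channel and should be easy to recognise. It also reaches neuronal receptors, and TTX leaves some transmitter release intact. However, most indirect routes to a large astrocytic response converge on IP3 anyway, so they hardly alter the prediction.

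What does alter it is the strength of your stimulus. Three minutes at 10 µM drives receptors over the entire cell and gives IP3 time to accumulate. The knockout leaves that production intact, along with loaded calcium stores, and astrocytes can express IP3R1 and IP3R3 at lower levels. Channels too sparse to support much spontaneous somatic activity may still release appreciable calcium under sustained drive, with entry across the plasma membrane adding to it. The familiar picture of silent knockout somata also comes mostly from cortex and hippocampus, and need not hold in the midbrain.

I would write that knockout somata are expected to show a substantially reduced but detectable response. Expect fewer responding cells, with smaller, later and less synchronous rises than in littermates, so that some individual traces stay flat while others show clear transients above vehicle. I am very confident about the reduction, moderately confident about the residual response, and would not put a number on its size. Accordingly, describe the behavioural cohort as having attenuated astrocytic calcium signalling to norepinephrine.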